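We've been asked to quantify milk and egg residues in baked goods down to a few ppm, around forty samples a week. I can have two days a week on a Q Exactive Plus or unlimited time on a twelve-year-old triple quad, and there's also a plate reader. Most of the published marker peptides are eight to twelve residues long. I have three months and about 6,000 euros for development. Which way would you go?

I'd use the triple quad. Short peptides suit MRM, and unlimited access leaves room for validation and reruns. First check sensitivity in spiked biscuit extract.

- Choose two peptides each from alpha-S1-casein, beta-lactoglobulin and ovalbumin, with three transitions apiece. Favour those without lysine, which glycates during baking.
- Extract 1 g of defatted sample in Tris with 2 M urea, then reduce, alkylate, digest and desalt.
- Allow roughly 3,000 euros for heavy peptides and the rest for reference materials and consumables.
- Validate with allergen added before baking, since later spiking flatters recovery. Report mg of total milk or egg protein per kg.

Switch to PRM on the Q Exactive if interference limits detection. ELISA is quicker to establish, but kit costs recur and baked egg often reads low.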